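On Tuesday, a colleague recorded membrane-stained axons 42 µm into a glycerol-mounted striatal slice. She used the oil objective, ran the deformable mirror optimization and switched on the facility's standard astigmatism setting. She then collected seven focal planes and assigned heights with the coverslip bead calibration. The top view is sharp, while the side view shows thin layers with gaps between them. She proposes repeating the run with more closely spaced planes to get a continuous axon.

Closer planes would only hide the gaps. The layers suggest weak z encoding: higher-order spherical aberration survives correction at this depth and rounds the spots, so the bead curve squeezes each plane toward its centre. Recalibration would leave the lost sensitivity unrecovered. She needs stronger astigmatism.

To find the amount, she should simulate the point spread function with the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here d is depth, ns and ni are the sample and oil indices, and ρ is normalized pupil radius, with NAρ below ns. After refocusing, she should subtract only the mirror's corrected modes, add trial amplitudes and fit the spots with her own software. The right amplitude at each depth reproduces the coverslip curve of width difference against z.

She can then correct the mirror again, add that amplitude, record overlapping planes and merge them after drift and focal-shift correction. Stage steps, scaled for focal shift, should read back correctly, and the axon should appear hollow and continuous.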